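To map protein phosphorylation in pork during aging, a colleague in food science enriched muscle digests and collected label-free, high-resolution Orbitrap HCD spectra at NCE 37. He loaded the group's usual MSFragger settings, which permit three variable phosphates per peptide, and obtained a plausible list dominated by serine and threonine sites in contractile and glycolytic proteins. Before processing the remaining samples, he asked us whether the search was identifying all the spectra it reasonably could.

His search is probably missing many identifiable spectra. Collisions this strong detach most phosphates, whereas his settings expect fragments that still carry them.

The decisive change is to replace variable phosphate completely with labile offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. The larger offsets handle peptides with two or three phosphates. This could add about a third to his matches. Keeping variable phosphate as a fallback would forfeit roughly an eighth of the attainable total, although it would be fairly harmless around NCE 25.

He should enable delta mass localization, set the fragment remainder to −18.01056, keep neutral loss removal, and specify no diagnostic or peptide remainder ions. With shifts reported as variable modifications, he can run Percolator, filter to 1% FDR and localize in PTMProphet's lability mode. The phosphoric acid loss should be omitted there because water loss mimics it.

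The margin in pig muscle is uncertain. Comparing both searches on one sample, including unique peptides and confident sites, will show what he gains.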